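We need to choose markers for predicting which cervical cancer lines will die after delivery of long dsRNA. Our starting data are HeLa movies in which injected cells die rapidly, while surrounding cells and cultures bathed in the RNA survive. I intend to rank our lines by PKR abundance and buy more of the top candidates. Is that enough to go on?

Establish what the killing requires before you rank anything. In HeLa, PKR alone kills only about half the cells. Nearly complete killing also needs endosomal signalling through TRIF, which turns lethal once PKR stops replenishment of the caspase 8 inhibitor cFLIP. Neither of your controls excludes this, so a PKR-rich line could disappoint you.

First, repeat the injections in parental, PKR-null, TRIF-null and double-null cells, filming from 3 to 24 hours. Also try separate six-hour pretreatments with 20 µM chloroquine and 20 mM ammonium chloride, verifying that stress granules still form.

Next comes the decisive comparison. Give PKR-null cells expressing gyrase B–PKR either 10 nM coumermycin, 5 µg/ml external poly I:C, or both. Multiply the two single-treatment surviving fractions. If joint survival falls below that product only when TRIF is present, the pathways probably cooperate.

In that case, confirm the receptor by deleting TLR3, and add TLR3, TRIF and both cFLIP isoforms to your candidate markers. Validate the ranking in lines you already hold, because this mechanism may not extend beyond HeLa.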